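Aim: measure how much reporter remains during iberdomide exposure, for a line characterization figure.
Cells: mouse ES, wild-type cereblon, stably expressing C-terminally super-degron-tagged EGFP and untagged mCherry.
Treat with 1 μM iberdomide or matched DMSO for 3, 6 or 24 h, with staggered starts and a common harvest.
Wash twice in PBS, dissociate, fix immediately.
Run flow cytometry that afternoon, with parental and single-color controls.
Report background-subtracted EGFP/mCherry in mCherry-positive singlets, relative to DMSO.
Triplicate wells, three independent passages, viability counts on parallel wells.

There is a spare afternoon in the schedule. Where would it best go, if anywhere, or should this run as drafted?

Mouse cereblon differs from the human protein at a residue that affects recruitment of zinc-finger substrates by this drug class, so degradation could be incomplete. A potent ligand and an optimized degron may offset that disadvantage. Either way, the figure is meant to describe this particular line, and a large remaining fraction would be as valid an answer as a small one. Humanizing cereblon or titrating the drug would address a different question.

The measurement would be misleading if the reporter recovered between drug removal and reading. Here the cells are washed, dissociated and fixed immediately, leaving only minutes for new EGFP to be made and to mature. Synthesis cannot continue while they wait for the cytometer, so adding drug to the washes would gain little. Fixation can alter the brightness of the two proteins unequally, but treated and DMSO samples are fixed alike, and a proportional change cancels on normalization.

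A faint residual signal could be confused with autofluorescence or spillover, but the parental and single-color controls provide for both corrections. Gating on mCherry keeps cells in the analysis even when their EGFP has vanished. Because mCherry is untagged, it also serves as a reference for cell size and general expression. Fluorescence could miss immature protein, but it is an appropriate measure for a fluorescent reporter, and the stated ratio needs no immunoblot to support it.

Culture age and toxicity are the remaining plausible distortions. Staggered starts with a common harvest put every sample at the same time after plating, matched DMSO accounts for the solvent, and parallel viability counts would reveal whether the 24-hour value came from a depleted population of survivors. Three independent passages capture variation between runs that triplicate wells alone would miss. An earlier time point might help in estimating a degradation rate, but the aim is the amount remaining during exposure.

None of these concerns leaves a gap that the spare afternoon would usefully fill. The experiment should run as drafted.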